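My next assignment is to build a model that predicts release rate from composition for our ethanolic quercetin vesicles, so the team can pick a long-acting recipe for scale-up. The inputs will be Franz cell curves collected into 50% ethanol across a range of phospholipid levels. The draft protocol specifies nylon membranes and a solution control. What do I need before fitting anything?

My model will inherit whatever the membrane does. Nylon cuts release from lipid-rich quercetin vesicles to roughly a third of the PTFE rate, so I could recommend as longest-acting the recipe that PTFE ranks fastest. A speedy solution control would not protect me, because solution rates barely differ between them. I cannot claim PTFE gives the true rates, but it does give less retention and shorter lags. I will request curves on hydrophobic 0.2 µm PTFE, conditioned for an hour in 50% aqueous ethanol by volume, and fit only those.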